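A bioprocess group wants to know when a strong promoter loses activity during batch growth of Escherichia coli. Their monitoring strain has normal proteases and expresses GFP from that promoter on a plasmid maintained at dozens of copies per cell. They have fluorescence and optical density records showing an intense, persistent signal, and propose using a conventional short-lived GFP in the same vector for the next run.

Use the customary AAV degradation tag. With synthesis rate s, maturation rate m and removal rate k, immature protein settles at s/(m + k), so fluorescent protein settles at sm/[k(m + k)]. Faster removal therefore buys responsiveness at the cost of brightness. At single copy, s is small and AAV can erase the signal, making slower ASV the starting choice, especially for tag-sensitive mNeonGreen. Here, dozens of copies keep s large, so AAV is affordable. Published experience varies, so confirm decay against untagged GFP after arresting translation.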